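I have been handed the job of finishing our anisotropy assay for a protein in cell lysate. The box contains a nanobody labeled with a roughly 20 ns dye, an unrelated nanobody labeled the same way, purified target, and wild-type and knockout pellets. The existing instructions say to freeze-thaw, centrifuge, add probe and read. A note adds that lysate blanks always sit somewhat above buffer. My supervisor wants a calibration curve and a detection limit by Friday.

What is left in that supernatant besides protein? DNA and RNA are, however clear it looks. They could slow my free probe through viscosity or dye binding, and a dye this long-lived would register that as apparent target. If I simply subtract the blank, I keep the narrowed window. So I need to digest first.

I'll freeze-thaw three times in PBS with 0.01% Triton X-100, EDTA-free inhibitors and 5 mM MgCl2 to support a Benzonase-type nuclease. My starting point is 50 million cells per mL for 90 minutes at 37 °C. Then I'll spin cold at 20,000 × g for 20 minutes and allow 10 minutes with probe.

I don't know how much this will help, so I'll read the unrelated nanobody in buffer and in lysate incubated with and without enzyme, pushing digestion to a plateau. A blot will tell me whether my target stays intact and soluble. Any leftover offset gets optical checks, then nonspecific-binding checks.

Finally, I'll spike digested knockout lysate below saturation at constant total lysate, subtract the control probe, and calculate 3.3σ/slope from digested blanks.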